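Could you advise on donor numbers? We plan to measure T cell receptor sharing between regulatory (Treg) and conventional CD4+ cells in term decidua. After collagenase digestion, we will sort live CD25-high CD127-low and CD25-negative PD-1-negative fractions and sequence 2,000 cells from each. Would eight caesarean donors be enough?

Settle who gets into those fractions first, because each admits only textbook examples. Such definitions drop unusual members in every sample, however many you collect. Pruning supposedly animal-only branches from a gene function catalogue similarly deletes real plant functions filed beneath them.

Your gates could miss activated and expanded clones, making the repertoires look more separate than they are. Some decidual Tregs express CD127, and PD-1-high FOXP3-negative cells are probably conventional effectors.

Sort Tregs as CD25-high CD26-low, keeping CD25/CD127 gating for blood. Take conventional cells as CD25-low/intermediate, whatever their PD-1. Results differ between laboratories, so first stain fixed spare aliquots from several donors for FOXP3 and Helios, and compare both Treg gates for purity and recovery. Then estimate donor numbers from a pilot using the gates you have validated.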